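How can a sensitive test overlook something plentiful? Brain sections left blank by autometallography, a stain for tiny metal deposits, often reveal silver or mercury under mass spectrometry. The probable explanation is that the stain develops only certain inorganic deposits, while the spectrometer registers the element in any compound.

Parasitologists face a similar gap. Medium from cultured intestinal worms can carry mycoplasma without the bacteria registering in an endotoxin test, because they lack the surface molecule that it measures. In both fields, a test for part of a category gets read as a test for all of it.

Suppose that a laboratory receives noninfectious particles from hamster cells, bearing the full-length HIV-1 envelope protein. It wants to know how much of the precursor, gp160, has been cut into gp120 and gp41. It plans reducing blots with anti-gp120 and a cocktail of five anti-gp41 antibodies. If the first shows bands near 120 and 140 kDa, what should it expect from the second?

The cocktail is being trusted to find its target in two states, free and still joined to a partner. Any state that a test fails to recognise will look absent. Free gp41 corresponds to the stainable metal or the endotoxin-bearing bacteria, and gp160 may be the form that slips through.

So the laboratory could see strong gp41 and nothing above it, even with plenty of precursor present. Calling both large bands gp120 would then overstate cleavage. On particles from human 293T cells, a cocktail can miss probable gp160 running near 140 kDa. The reason is unknown and the evidence narrow, so for hamster material this is a suspicion to test.

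Treat the upper band as probable precursor. Probe another blot with 2 µg/ml 2F5, an antibody to gp41's membrane-proximal external region, after confirming that the strain carries its epitope. Include comparable amounts of known gp160, and envelope-free particles. Even faint specific staining of the upper band alone supports precursor, as does preferential binding by the mannose-binding lectin GNA. Finally, strip the sugars completely with PNGase F and probe for gp120. Two versions of gp120 should merge near 60 kDa, whereas precursor should leave a second product near 90 kDa.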